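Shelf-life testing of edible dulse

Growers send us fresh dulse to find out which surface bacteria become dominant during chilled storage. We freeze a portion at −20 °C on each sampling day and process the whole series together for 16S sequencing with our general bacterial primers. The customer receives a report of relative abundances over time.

1. Cut 1.5–5 g of thawed frond into even pieces, leaving out holdfasts and growth zones. Do not swab or blend it, because broken dulse cells release chloroplast DNA that competes for reads.
2. Submerge in sterile phosphate-buffered saline with 1% BFR Peroxyvir and shake at 180 rpm and 25 °C for two hours. Its detergents and enzymes loosen the biofilm. Test any substitute, since DNA from lysed bacteria will not pellet.
3. Spin for 15 minutes at 300 × g and save the liquid, leaving algal fragments behind.
4. Spin that liquid for 10 minutes at 10,000 × g and 4 °C to harvest the bacteria.
5. Extract the pellet with GeneJET Genomic, since bead-beating kits tend to bring more chloroplast DNA. Sequence blanks, because low yields magnify contaminants.
6. Amplify neat, tenfold and hundredfold dilutions. If only the diluted DNA works, purify it to remove inhibitors.
7. Pilot triplicates from early and late storage days, since performance on ageing fronds is unknown. Measure the chloroplast fraction, f, which can remain substantial in red algae, and order the target bacterial reads divided by (1 − f).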